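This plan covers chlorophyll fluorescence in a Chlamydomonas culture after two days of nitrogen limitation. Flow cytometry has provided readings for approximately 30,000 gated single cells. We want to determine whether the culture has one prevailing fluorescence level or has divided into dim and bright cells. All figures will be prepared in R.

A quick verdict of "unimodal" from default `vioplot` could erase a real dim–bright split. Even at this cell count, equal subsets around 2.5 within-subset standard deviations apart can appear as one hump. We will therefore apply `diptest::dip.test` to the unrounded intensities, treating a low p-value as evidence against one peak, and inspect both `DataVisualizations::MDplot` and `geom_violin`. Should all be negative, we will conclude only "no evidence of multimodality", quoting the separation those functions can resolve in simulated mixtures of 30,000 cells.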